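Weak fragments in a mass spectrometer suggest a peptide that is hard to detect. But some highly charged peptides simply need about half the usual collision energy, probably because a spare proton eases breakage. More generally, a standard setting makes poor performers of whatever needs something different.

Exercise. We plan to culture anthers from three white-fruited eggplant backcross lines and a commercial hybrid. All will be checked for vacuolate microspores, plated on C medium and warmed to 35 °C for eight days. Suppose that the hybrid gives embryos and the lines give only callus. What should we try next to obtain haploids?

Solution. Different candidates would have met just one recipe, and those furthest from their needs fare worst however often they are tested. The lines stand where the unusual peptides do, with C as the default energy. Abandoning them could waste responsive material, while plating more would probably multiply callus.

Try another induction medium. This is a complete substitution, unlike lowering an energy, because nobody knows which ingredient matters. Use 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, on which some callus-only genotypes give direct embryos within a month. Plate three replicates of 15 fresh anthers per line, keep the heat treatment, and inspect from the first week. Leave the hybrid on C, and judge the lines only after this trial.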